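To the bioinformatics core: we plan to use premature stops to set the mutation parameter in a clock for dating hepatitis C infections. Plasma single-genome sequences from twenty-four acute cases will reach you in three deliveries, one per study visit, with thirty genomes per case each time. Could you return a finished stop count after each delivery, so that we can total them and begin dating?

We can process each delivery on arrival, but totals can be added only when no event belongs to more than one. Your deliveries revisit the same replicating populations, and a mutation that outlasts the gap between visits may appear in several.

Stops are no exception in hepatitis C. Some persist, probably because intact genomes in the same cell make up for the defect. Adding three counts could therefore give too high a mutation parameter. Your clock would run fast, and infections would seem more recent than they are.

We suggest provisional reports after the first two deliveries, each replaced by the next, with dating after the third. Please label every sequence with a consistent patient identifier and its visit.

We will first look for APOBEC3-pattern G-to-A changes at tryptophan codons. If editing is present, its targets will be reported separately, with repeats combined only where there is evidence of a common ancestor. For the rest, we will pool visits and count each identical stop once per patient and founder lineage. With ninety genomes, two independent polymerase errors are very unlikely to match.

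The final report will give 3N/T, where N counts those events and T counts possible stop-creating substitutions across every scored genome. Carry its exact interval into your dates, and use the uncollapsed rate only as a sensitivity check.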